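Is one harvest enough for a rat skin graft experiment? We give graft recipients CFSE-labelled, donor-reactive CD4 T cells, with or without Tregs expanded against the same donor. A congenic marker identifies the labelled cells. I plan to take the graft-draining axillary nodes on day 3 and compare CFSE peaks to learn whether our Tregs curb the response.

No. Antigen-specific Tregs appear to keep divided responders in the node, while those in controls leave. Working Tregs could therefore give you more responders and dimmer CFSE.

Harvest both groups on consecutive days, starting with days 3, 4 and 5 and adjusting with a responder-only pilot. Get absolute responder counts and CFSE profiles from draining nodes, spleen and graft. Extra divided cells in the node with fewer elsewhere suggest retention. Less dilution and lower counts across sites, without extra death, support suppression. Retention is inferred from one mouse infection model, so let these distributions show whether it applies in rats.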